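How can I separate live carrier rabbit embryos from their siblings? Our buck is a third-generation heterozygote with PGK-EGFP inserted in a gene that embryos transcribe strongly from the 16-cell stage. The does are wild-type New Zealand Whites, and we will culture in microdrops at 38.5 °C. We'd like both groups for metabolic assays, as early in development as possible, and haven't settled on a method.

Best answer: Mosaicism is the usual worry with engineered rabbits, but your buck inherited his allele, so it doesn't apply.

Look instead at the cassette's address, inside a developmentally regulated gene. Even a supposedly constitutive promoter can come on when its surroundings do, probably through shared enhancers or chromatin. Your host starts during cleavage. If you treat PGK as always active and sort at four cells, carriers may end up among the controls. If you assume that it is useless before the blastocyst, you may wait needlessly.

The precedent is in mice, and is qualitative. There, PGK reporter visibility tracks the host's strong zygotic expression, arriving near the 8-cell stage in Pou5f1 and only at the blastocyst in Sox2. Each locus needs its own prediction, and yours, still to be tested in rabbits, is about sixteen cells.

Photograph individually cultured embryos from eight cells to blastocyst, alongside some from a wild-type mating, and then genotype them. Sort future batches by fluorescence at the first stage where carriers and noncarriers no longer overlap. If clearly fewer than half are green, suspect carriers in your dark pool.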